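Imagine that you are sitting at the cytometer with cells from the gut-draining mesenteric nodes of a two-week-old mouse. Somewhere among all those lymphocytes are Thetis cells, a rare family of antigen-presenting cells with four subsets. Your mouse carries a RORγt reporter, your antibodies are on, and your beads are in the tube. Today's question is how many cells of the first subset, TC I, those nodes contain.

You will be tempted to circle the glowing cells, since RORγt is how we usually recognise this family. But a marker can define a family and still be faint in one member. In TC I it is so faint that your circle would leave about half outside. Could you catch them through their history, with RORγt-Cre fate mapping? Unfortunately, most of those cells stay unlabelled.

So we let the surface tell us who they are. From live, single CD45+ cells, remove the other lineages and the CXCR6+ cells. Keep those high for MHCII, and then those positive for NCAM1, judged against a fluorescence-minus-one control. Count every one, glowing or dark. Multiply by beads added over beads acquired, and divide by the fraction of the sample you stained.

Only then ask about the reporter, and write down both fractions beside your total. A roughly even split is reassuring.

Remember that this rests on a single reporter, age and location. Change the setting, or add inflammation, and you should check the dark cells again, preferably by sequencing them.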